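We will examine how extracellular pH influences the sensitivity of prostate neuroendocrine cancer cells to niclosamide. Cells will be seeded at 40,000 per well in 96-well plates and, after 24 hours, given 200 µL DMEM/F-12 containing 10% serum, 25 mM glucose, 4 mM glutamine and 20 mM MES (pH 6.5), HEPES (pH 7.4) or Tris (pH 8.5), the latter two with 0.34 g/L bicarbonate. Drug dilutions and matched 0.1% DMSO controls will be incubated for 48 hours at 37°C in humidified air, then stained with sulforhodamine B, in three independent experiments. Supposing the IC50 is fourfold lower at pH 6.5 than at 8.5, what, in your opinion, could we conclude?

Niclosamide is a lipophilic weak acid that carries protons across membranes. Lowering extracellular pH increases the neutral fraction that enters cells readily, and it provides a gradient down which the drug can acidify the cytoplasm. Greater potency in acidic medium is therefore the expected direction.

The media suit incubation in air, since they rely mainly on organic buffers and contain at most about 4 mM bicarbonate. Could pH drift over 48 hours undermine the comparison? These fairly dense cultures might produce several millimolar lactic acid, moving the pH by roughly a few tenths of a unit. However, the extremes start two units apart, and Tris buffers more strongly as it falls from 8.5 towards its pKa. The acidic and alkaline conditions will remain well separated. Normalizing each curve to its own DMSO control also accounts for baseline differences in the protein mass that sulforhodamine B measures.

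If the fourfold shift holds across the three experiments, you could conclude that these cells are more sensitive to niclosamide in the acidic medium than in the alkaline one, needing a quarter of the concentration to halve their biomass relative to controls. An intermediate IC50 at pH 7.4 would support a graded pH dependence and give the more physiological comparison. The result fits protonophore action, although it does not separate greater uptake from greater cytoplasmic acidification, or growth arrest from killing.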